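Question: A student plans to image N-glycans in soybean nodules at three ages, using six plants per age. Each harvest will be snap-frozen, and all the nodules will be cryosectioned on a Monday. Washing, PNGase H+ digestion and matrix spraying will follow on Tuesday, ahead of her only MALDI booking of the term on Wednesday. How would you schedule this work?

Model answer: The timetable commits every sample to one preparation before showing that the target survives it. Molecules that aren't secured may be lost in washes or become unreachable on drying. Replication gives no protection, since each replicate suffers alike.

She could reach Wednesday with eighteen blank samples and no intact tissue. Frozen nodule sections can give no detectable N-glycans, probably because glycoproteins escape or the enzyme cannot get at them. Reports from different labs conflict, so she needs time to find out.

She should plan around formalin fixation and paraffin embedding, and start a few weeks earlier. Harvests can still be snap-frozen. Each batch then needs 24 hours in 10% formalin and a long day for rinsing, dehydration and embedding. On the digestion day, dewaxed sections get 30 minutes of retrieval near pH 3 and go straight into a desiccator, without a water exchange, because PNGase H+ needs acid. Above all, she should obtain a short earlier slot to compare fixed and frozen sections of spare nodules, and leave the main samples uncut until she has seen glycans.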